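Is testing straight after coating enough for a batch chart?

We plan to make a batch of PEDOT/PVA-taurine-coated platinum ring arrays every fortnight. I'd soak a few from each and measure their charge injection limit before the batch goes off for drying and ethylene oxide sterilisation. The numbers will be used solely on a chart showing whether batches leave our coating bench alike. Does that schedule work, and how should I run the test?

**Top answer**

Yes, that schedule works. Timing becomes a problem when someone takes a fresh limit as the baseline for an implant, because the limit is lower after drying and ethylene oxide sterilisation. Your chart asks only whether batches are alike as they leave the bench. Nothing that happens to them later can change that answer, so the as-fabricated value is the appropriate one.

Put your effort into making the test identical from one fortnight to the next.

1. Pick the same number of arrays at random from every batch, at the same interval after coating.
2. Give them 24 hours in buffered saline, keeping the recipe, temperature and electrode arrangement constant.
3. Record impedance and charge storage capacity as supporting measures of the coating.
4. Send charge-balanced biphasic pulses through each site. Choose one phase width, such as 100 microseconds, and keep it for the life of the chart, since limits at different widths aren't comparable.
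5. Read the voltage as the cathodic phase ends and deduct the access voltage. Bring the current up until the result is −0.6 V relative to Ag/AgCl.
6. Calculate the limit as current multiplied by phase width, divided by geometric area. Amperes, microseconds and square centimetres give you microcoulombs per square centimetre.
7. Average the sites within each array, and plot those array means by batch. Sites on one array share a history, so treat the array as your replicate.

Once you have enough batches to know the ordinary scatter, set control limits from it. When a batch falls outside them, confirm that the reference electrode and saline are in order, then look at that batch's coating records.

You don't need a second round of measurements for this purpose. Label the chart "as fabricated" and go ahead as you planned.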